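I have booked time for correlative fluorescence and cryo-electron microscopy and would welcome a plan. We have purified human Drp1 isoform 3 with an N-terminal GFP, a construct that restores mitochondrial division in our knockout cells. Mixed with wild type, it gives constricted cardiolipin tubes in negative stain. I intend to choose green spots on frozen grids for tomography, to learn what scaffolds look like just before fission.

Your targeting assumes that green marks functional scaffolds, and neither observation establishes that. Wild type could account for the constriction, while adaptors may support the fusion in cells. Some N-terminal preparations bind and constrict, whereas others lose binding and stimulation entirely. Labs disagree for unknown reasons, so find out how yours behaves.

Before freezing anything, incubate the fusion alone with tubes for ten minutes, rinse, and verify that it stays. Next, assay fusion and wild type separately by malachite green, at 1 µM protein, 1 mM GTP and 37 °C. Run each with and without 100 µM lipid as 25:75 cardiolipin:DOPC liposomes. Compare absolute rates, and abandon the fusion if the liposome rate divided by the basal rate is about one.

As a backup, put C-terminal mEGFP through both tests and check its solubility. It is also impaired, but can work 1:1 with wild type. Avoid routine Alexa 488 maleimide labeling, which essentially removes stimulation. BODIPY-FL iodoacetamide can keep stimulation but risks aggregation.

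Finally, confirm normal cutting by your chosen mixture at matched radii, then prepare grids.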